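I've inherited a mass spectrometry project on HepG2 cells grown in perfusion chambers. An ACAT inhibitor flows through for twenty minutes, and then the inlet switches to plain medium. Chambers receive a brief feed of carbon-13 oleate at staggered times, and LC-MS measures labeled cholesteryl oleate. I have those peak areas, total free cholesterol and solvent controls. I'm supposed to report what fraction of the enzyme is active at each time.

These peaks still come from esterification inside living cells, whatever the detector. Twenty minutes is ample for cholesterol to gather beside blocked ACAT, so switching the inlet should unleash a burst that exaggerates the active fraction. Could I divide by free cholesterol? No, because the local pool can grow while the total stays flat.

I need fresh chambers and control over the substrate. I'll harvest before and after the switch into 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS with protease inhibitors. I'll mix 10 µL with 100 µL micelles carrying excess cholesterol (1.8 mM, with 11.1 mM phosphatidylcholine and 9.3 mM taurocholate) and ice it for five minutes. Then I'll add about 10 nmol radiolabeled oleoyl-CoA on albumin for exactly ten minutes at 37°C, extract, and count the ester after TLC. My answer is the blank-corrected rate per mg protein relative to time-matched solvent chambers.

First I must confirm linearity and see dose-dependent inhibition in chambers harvested before the switch, since dilution might dislodge this inhibitor.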